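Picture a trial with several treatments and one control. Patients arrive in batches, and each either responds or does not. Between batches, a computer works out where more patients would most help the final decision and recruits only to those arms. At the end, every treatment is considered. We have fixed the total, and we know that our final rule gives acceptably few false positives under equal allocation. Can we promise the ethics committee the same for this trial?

We cannot yet. Dropping arms by expected loss can push familywise error over target, even with that total and rule untouched. The suspected mechanism, still unproven, is that an arm starts luckily, looks settled and never gets the patients who would correct it. So simulate the whole procedure with no treatment working. Hold the total steady and postpone the first look, batch by batch, until the error is acceptable. Then check power. Leave the stopping threshold until after that, and verify the finished design on new simulations.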